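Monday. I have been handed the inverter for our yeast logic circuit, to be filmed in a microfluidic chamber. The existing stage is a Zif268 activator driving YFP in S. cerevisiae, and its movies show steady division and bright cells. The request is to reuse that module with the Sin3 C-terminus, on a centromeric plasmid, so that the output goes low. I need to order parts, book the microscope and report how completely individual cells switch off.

My first need is a strain that divides, and those activator movies cannot promise me one. Zif268 fused to the Sin3 C-terminus or Tup1 can leave transformants too small to pick after a week. A centromeric plasmid and a moderate promoter will not protect me. Using a microscope changes nothing, because the failure comes before I load the chamber.

Why would the same finger behave so differently? Chance matches number about 2G/4^L, which is around 90 for nine bases in a 12-million-base genome. A repressor sitting beside even one essential gene could halt growth. That mechanism is inferred and the growth evidence is qualitative, but it is enough to change my order.

I will build on TetR, with its 19-base operator, since it carries these domains without spoiling colony growth. I will also use Tup1, because the Sin3 fragment represses much more weakly. Recruiting Tup1 through the Mig1 C-terminus on Zif268 is a poor escape, as it tends to give a mixture of on and off cells.

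First, I will assemble TetR, a linker with an SV40 nuclear localisation signal, and Tup1, under the HAC1 promoter.

Second, I will insert four tet operators into a TEF1 promoter driving YFP. That reporter without repressor will be my baseline, in case the insertions change its output.

Third, I will transform the final circuit strain, since background can affect tolerance. If the team insists on Zif268, I will plate it in parallel. Weaker or inducible expression might rescue it, but that is unproven.

Fourth, I will book the microscope only after seeing healthy colonies, which should take two or three days.

Finally, I will score cells individually. I expect about nine in ten to be dark, with a brighter minority that may have lost the plasmid. Flowing in 50 µM tetracycline should bring YFP back across the chamber.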